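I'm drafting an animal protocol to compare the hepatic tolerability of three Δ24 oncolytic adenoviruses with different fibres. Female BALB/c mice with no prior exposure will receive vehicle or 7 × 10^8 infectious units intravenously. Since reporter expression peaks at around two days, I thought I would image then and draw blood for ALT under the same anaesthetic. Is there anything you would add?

Add a 12-hour bleed for every group, vehicle included, and keep the one at 48 hours. Some capsids destroy many of the liver's Kupffer cells soon after arrival. Enzymes can then be high at 12 hours yet normal when your reporter is brightest, making a toxic vector look harmless. Your later sample covers a separate, sometimes serious injury associated with viral gene expression.

1. Run AST and LDH alongside ALT on both occasions, as ALT may not distinguish the fibres early on. Treat LDH as a nonspecific sign of Kupffer cell death.
2. List physical particles as well as infectious units for each dose.
3. Stay with the mice 10–30 minutes after injection to catch passing lethargy, prostration or bluish extremities. Follow weight and condition for 72 hours under agreed humane endpoints.
4. Analyse each bleed by one-way ANOVA with Dunnett's test against vehicle, and assess the images separately.

Twelve hours has limited support and may not be the peak, and results differ across laboratories. Verify it with a small pilot spanning 6, 12, 24, 48 and 72 hours.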